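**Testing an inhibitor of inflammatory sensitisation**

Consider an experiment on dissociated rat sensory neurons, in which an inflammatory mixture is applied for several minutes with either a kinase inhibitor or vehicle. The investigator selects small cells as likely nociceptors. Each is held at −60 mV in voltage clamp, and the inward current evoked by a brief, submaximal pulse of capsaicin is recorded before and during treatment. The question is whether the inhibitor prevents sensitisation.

Small neurons are appropriate here. They become a poor choice when the readout is the minimum virtual sodium conductance for repetitive spiking, because they begin near their tipping point and inflammation can lower that threshold only slightly. Medium–large cells then give the clearer signal. This experiment, however, measures a submaximal capsaicin current, which has room to grow and does not depend on closeness to repetitive firing. Keep the small, capsaicin-responsive cells, calculate each cell's change in current, and compare inhibitor with vehicle using identical pulse timing.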